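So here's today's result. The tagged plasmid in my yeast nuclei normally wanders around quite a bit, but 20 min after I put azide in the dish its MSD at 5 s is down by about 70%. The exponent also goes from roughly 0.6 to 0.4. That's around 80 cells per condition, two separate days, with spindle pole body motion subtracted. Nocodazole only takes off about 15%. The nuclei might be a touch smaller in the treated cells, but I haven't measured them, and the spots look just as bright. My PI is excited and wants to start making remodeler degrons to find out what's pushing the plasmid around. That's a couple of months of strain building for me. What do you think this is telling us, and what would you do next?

The slowing looks real, but it doesn't yet implicate remodelers. Azide also acidifies cells, especially when added directly, and energy depletion can increase crowding, so my bet is a general physical change. I'd spend two weeks on these first.

1. Track an inert particle, such as nuclear GEMs. Similar slowing suggests a changed nucleoplasm, although GEMs are smaller than your plasmid.
2. Separate pH from ATP. Compare 20 mM 2-deoxyglucose plus 10 µM antimycin A in glucose-free medium at pH 5.5 and 7, and try sorbic acid alone. Also give your azide in glucose medium after five sugar-free washes, which still lowers ATP but tends to slow chromatin less, possibly through milder acidification. Check ATP and cytosolic pH for both deliveries.
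3. Measure nuclear size, then match any shrinkage with sorbitol.
4. Subtract localisation error, which lowers the apparent exponent when motion is small.

If slowing persists at neutral pH, spares GEMs and isn't mimicked by shrinkage, degrons become a good investment. Ordering primers meanwhile costs little.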